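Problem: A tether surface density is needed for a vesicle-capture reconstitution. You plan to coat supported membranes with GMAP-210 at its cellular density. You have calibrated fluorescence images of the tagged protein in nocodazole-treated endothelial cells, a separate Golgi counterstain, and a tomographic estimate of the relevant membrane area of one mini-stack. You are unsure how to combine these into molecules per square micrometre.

Solution: Divide total molecules by a length-based count of mini-stacks before dividing by area. Your area describes one stack, whereas about half the fluorescent objects may contain two. Using molecules per object would load the membranes with roughly 1.5 times the intended density.

Segment the deconvolved counterstain without separating touching pairs. For each object, obtain its length L and background-corrected tether number. Take the single-stack length l from your tomograms, expecting around 0.6 μm, and set n = max(1, round(L/l)). With A as the area per stack, calculate for each cell:

Density = Σ molecules / (A × Σ n)

Both sums must cover identical objects.

Verification: Pairing may not occur in every preparation, and other groups' findings are mixed. Search your tomograms for joined stacks, and note the dimer fraction in your fluorescence data. A density calculated from monomers only should be similar.

If the estimates disagree: Look for short objects with double brightness, which may be pairs seen end-on, and for bent pairs scored as single. If the mismatch persists, report each class's density separately.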